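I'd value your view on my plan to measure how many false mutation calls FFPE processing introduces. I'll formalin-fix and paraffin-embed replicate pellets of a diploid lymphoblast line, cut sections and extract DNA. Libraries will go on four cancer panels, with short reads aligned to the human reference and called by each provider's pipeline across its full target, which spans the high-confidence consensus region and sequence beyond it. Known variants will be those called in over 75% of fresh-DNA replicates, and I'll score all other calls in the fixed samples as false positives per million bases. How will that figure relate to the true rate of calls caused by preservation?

I'll first ask what each step does to these cells. Formalin crosslinks DNA and promotes base damage, especially if acidic or prolonged. Alcohols, xylene and hot wax add some stress, cut surfaces are exposed to air and moisture, and heating to reverse crosslinks can deaminate cytosine. These yield C-to-T changes and fewer usable molecules, and all fairly count as FFPE processing. A shared blade or water bath could add foreign DNA, though clean handling should make that minor.

The later steps are different. Shearing can oxidise guanine, end repair and PCR introduce errors, capture probes recover paralogues, and aligners misplace short reads in repeats. All of these also happen to fresh DNA, yet my score charges them to preservation.

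The sequence beyond the consensus region worries me most, because it is enriched for places where mapping and calling are unreliable. My 75% rule removes consistent artefacts, but an error appearing in a third of fresh replicates stays off the known list and counts as false whenever it appears in a fixed sample. Inconsistently detected real variants do the same. Could this be big enough? As a rough illustration, if a tenth of the target yields 50 background calls per megabase, it adds five per megabase overall. That could match or exceed the damage calls surviving pipeline filters in freshly and carefully fixed pellets.

I therefore expect my figure to overestimate preservation-induced calls, possibly severalfold, and by different amounts for each panel. I would score fresh replicates identically, leaving each out of its own truth set, and subtract that background at matched input and depth. I would make the high-confidence region the primary result and report the remainder separately. The excess in fixed samples, supported by a low-frequency C-to-T pattern, is the estimate I want.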